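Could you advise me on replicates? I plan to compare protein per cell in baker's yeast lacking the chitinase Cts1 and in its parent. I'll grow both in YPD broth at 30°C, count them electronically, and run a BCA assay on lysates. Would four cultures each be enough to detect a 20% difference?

Look at your denominator before choosing a number. It counts objects, and wherever units can stay joined, objects are fewer than units and each carries too much material. Cloning has a similar trap: one DNA clone can hold two unrelated fragments, which get read as a single stretch of genome.

Your chitinase helps daughters leave their mothers, so I'd expect clusters and inflated protein per "cell". More replicates would only make that error more precise.

Growth conditions may offer a way out. Candida albicans lacking the chitinase Cht3 clusters in YPD broth at 30°C and 37°C, yet shows no evident defect on nutrient-poor Winge agar at 30°C. There, you grow both strains on the agar for 24 hours, restreak for 14 hours, and harvest straight into PBS. That is unverified for your yeast, so pilot it, counting cell bodies in a few hundred particles per strain. If the strains match, set your replicate number from the pilot's protein variation. Otherwise, count cell bodies by microscopy.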